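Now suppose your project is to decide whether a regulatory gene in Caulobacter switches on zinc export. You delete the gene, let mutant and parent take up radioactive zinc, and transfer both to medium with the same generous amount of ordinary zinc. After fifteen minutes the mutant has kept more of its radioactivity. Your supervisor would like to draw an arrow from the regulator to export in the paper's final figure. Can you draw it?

First, find the zinc concentration that halves growth in each strain, its IC50, and see where your chase falls. You gave both strains a dose of metal, and what the parent shrugs off may swamp the mutant. Surplus zinc can inhibit cells, and it crowds the label at the exporters. Near the IC50, you can lose something like two fifths of the tracer efflux you would see with a tenth as much chase. A mutant that merely admits more zinc could then look like one that exports less.

So chase again at several concentrations, beginning around a tenth of each IC50 and keeping well above the tracer. Include unchased cells, and use ICP-MS to get total zinc before and after. If label lingers just where total zinc shoots up, go lower. Remember, the label leaving equals all the zinc leaving times the fraction that is labeled.

We have only slim evidence on how general this is, which is why you test it. Your arrow gains support if the difference survives at doses that overload neither strain.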